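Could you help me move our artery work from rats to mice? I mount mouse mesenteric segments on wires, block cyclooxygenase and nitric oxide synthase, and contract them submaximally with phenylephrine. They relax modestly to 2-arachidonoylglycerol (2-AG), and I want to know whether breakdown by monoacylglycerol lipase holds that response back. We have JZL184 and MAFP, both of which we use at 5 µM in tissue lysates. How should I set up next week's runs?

A tension trace records all loss of tone alike, whether 2-AG or the inhibitor caused it. Your usable inhibitor concentration is therefore capped by its own relaxing effect. Rat mesenteric arteries can relax to JZL184 above 300 nM or MAFP above 30 nM, so 5 µM could imitate potentiation. Those thresholds are thinly documented and may differ in mice.

1. Begin with 300 nM JZL184 or 30 nM MAFP for 40 minutes. That suffices to enhance the response in rat vessels, and both drugs bind covalently, so inhibition builds with time.
2. Before testing 2-AG, follow contracted mouse segments with inhibitor alone or vehicle for as long as a full curve takes. If the inhibitor reduces tone, lower its concentration and repeat. Extra phenylephrine would only hide the problem.
3. After pretreatment at a concentration that passes, add 2-AG cumulatively from 1 nM to 10 µM.
4. Calculate percentage relaxation as 100 × (contracted tension − current tension)/(contracted tension − baseline tension). Compare with vehicle using pEC50 if the curves plateau, and area under the curve otherwise.
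5. Look for enhancement with both drugs, since MAFP also blocks other hydrolases. Run anandamide too, whose response should not increase.
6. Test the pathway with 3 µM capsazepine, or 10 µM capsaicin for 30 minutes followed by washout. Either should nearly abolish relaxation if your vessels rely on sensory nerve TRPV1 as rat vessels do.
7. If nothing is enhanced, incubate longer or verify inhibition before adding more drug. Give arterial homogenate 1 µM deuterated 2-AG for 20 minutes, then measure the remaining labelled 2-AG plus 1-AG by mass spectrometry. Effective inhibition should preserve substrate that would otherwise disappear.

Give step 2 the most care, because every later comparison depends on it.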